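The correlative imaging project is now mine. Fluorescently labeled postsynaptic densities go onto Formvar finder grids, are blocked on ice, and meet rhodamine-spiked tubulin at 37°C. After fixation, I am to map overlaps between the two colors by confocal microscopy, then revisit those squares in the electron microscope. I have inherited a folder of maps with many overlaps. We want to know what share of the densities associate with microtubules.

Most people would start by counting overlaps in the existing maps and confirming them at higher resolution. But both microscopes look at the same film, and Formvar blocked only on ice can grip microtubules at 37°C. A microtubule stuck across a density would pass both inspections. I will treat those maps as possibly inflated and make new grids with an additional block at 37°C. Simply prewarming in buffer would put no protein on any newly exposed sites.

On ice, I will adsorb for 10–15 minutes, block for 10 minutes with 10% normal goat serum, and follow with 3 minutes of 5% bovine serum albumin, both in 20 mM Tris-buffered saline, pH 7.5. I will rinse in cold 80 mM PIPES, pH 6.9, with 2 mM MgCl₂ and 0.5 mM EGTA.

Then comes the step that matters most, which is 15 minutes on 10% goat serum at 37°C. Both serum drops get 1:100 protease inhibitors, since warmth invites proteolysis.

After a quick rinse, the grids go onto cold labeled tubulin at 2 mg/mL, rich in microtubule-associated proteins, with 1 mM GTP and 5% glycerol. I will allow about 5 minutes in a humid box at 37°C, fix with 1% glutaraldehyde for 5 minutes at room temperature, rinse, map, and negatively stain.

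The warm block rests on largely qualitative evidence, so I need my own blanks before scoring. Unblocked grids without sample will confirm assembly, cold-blocked ones will reveal the old background, and fully blocked ones should show hardly any microtubules per random field. Failing that, I will block longer in the warm and recheck.

Identically blocked fluorescent latex beads of matching size will give my chance contact rate. Tubulin alone will set a cutoff for mesh-like particles, starting near 200 nm, and densities with only GTP will reveal damage. Even a clear excess over beads will not separate capture from nucleation.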